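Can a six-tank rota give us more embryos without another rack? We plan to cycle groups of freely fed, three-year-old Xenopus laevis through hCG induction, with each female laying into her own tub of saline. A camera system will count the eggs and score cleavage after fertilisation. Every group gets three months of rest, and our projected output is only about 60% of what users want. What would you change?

Best answer: Give each group 500 U hCG twice, seven days apart, before its three-month rest, once you have ethical approval. Your rota leaves capacity unused, since the repeat yields about as many eggs as the first induction. It also causes a bigger corticosterone rise, which passes. Expect about two-thirds of the first week's cleavage proportion, though nobody can yet pin that on re-induction. Over several sessions, image second clutches beside rested females' clutches fertilised with identical sperm. If cleavage lags, try inseminating 1.5 times as many eggs and let the camera counts guide further adjustment.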